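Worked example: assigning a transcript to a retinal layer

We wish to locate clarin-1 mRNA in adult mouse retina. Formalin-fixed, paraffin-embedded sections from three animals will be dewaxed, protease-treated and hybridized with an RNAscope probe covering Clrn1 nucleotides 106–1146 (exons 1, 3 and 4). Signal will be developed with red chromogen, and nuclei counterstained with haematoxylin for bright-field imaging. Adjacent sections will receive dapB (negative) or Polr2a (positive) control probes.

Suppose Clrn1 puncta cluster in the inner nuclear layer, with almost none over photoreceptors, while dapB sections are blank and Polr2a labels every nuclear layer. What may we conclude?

If I imagine this assignment turning out wrong despite good controls, the first place I look is the Clrn1 probe itself. Blank dapB sections show that the tissue and detection chemistry don't generate spots, but they can't test whether the Clrn1 sequences bind another transcript. For that to mislead me, though, several pairs of probes would have to land side by side on the same wrong RNA, since amplification requires adjacent binding. That takes extended sequence similarity, which even the other clarins are unlikely to provide. General stickiness should also have appeared with dapB, so I consider false signal unlikely.

Next I wonder whether I could have missed real photoreceptor expression. Poor access or degraded RNA in the tightly packed outer nuclear layer would do that, but Polr2a labels that layer. What Polr2a can't reveal is a photoreceptor splice form that escapes the probe. With about a kilobase covered across exons 1, 3 and 4, such a form would have to lack most of the target, and merely including or skipping exon 2 wouldn't hide it. Very low expression remains possible, but abundant hidden expression is improbable.

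Finally, I could go wrong by reading a cell type into a layer. The inner nuclear layer holds bipolar, horizontal and amacrine cells as well as Müller glia, and haematoxylin won't reliably tell me which owns a punctum. It does distinguish the layers clearly, however, and that is all this assignment needs.

I conclude that Clrn1 mRNA in adult mouse retina lies predominantly in the inner nuclear layer, with little or none detectable in photoreceptors. Naming the cells would take a co-label, such as Rlbp1 for Müller glia, and the result does not address where the protein sits or where the gene is expressed during development.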